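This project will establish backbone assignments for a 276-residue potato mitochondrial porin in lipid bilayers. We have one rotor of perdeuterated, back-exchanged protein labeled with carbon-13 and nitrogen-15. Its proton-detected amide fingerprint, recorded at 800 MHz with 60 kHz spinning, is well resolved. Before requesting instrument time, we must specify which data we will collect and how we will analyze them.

We will request time for eight spectra. The six conventional CA, CO and CB experiments group carbons only by their shared amide, and a chain this long has overlapping amides even with narrow lines. Alone, they could leave three quarters of the porin unassigned. One additional pair may about double automated coverage, while further additions will probably contribute little.

1. We will acquire (H)CANH first, followed by brief sensitivity tests of the longer experiments.

2. Signal permitting, our extra pair will be nonuniformly sampled 4D (H)COCANH and (H)(CO)CACONH, which link residues through jointly observed CO and CA shifts. Otherwise, we will use 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH to connect neighboring nitrogens.

3. We will run FLYA ten times with tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei, retaining shifts with at least 80% agreement.

4. Because the expected gain rests on little evidence, we will repeat the calculation with subsets of the peak lists. When coverage plateaus, we will verify each stretch in the spectra and extend it manually.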